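An earthen tile sits half submerged in a tray, with dormant darkling beetles on its wet top. Off they fly, although tossing such beetles into the air may get no response at all. They probably had no motive to use their wings until wetness and a moat supplied one.

Nerve recordings from mouse colon offer a counterpart. Block the signalling peptide substance P, and the response to a short inflation stays the same. Inflate for longer and harder, and the blocker reduces firing, probably because enough peptide is now released. Either routine test overlooks something that it never brings into use.

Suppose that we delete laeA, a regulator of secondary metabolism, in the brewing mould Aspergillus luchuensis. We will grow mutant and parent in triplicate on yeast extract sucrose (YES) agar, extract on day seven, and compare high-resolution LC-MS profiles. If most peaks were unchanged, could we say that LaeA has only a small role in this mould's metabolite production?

We would be generalising from a single well-supplied culture, and a factor can be vital in harder circumstances while contributing nothing visible in easy ones. Think of LaeA as the wings or the peptide, and the plate as the toss or short inflation. Any masking would make its role look too small. The resemblance is one of logic, and tells us no mechanism.

There is a close precedent. Aspergillus niger makes asperrubrol, atromentin and JBIR86 without LaeA on YES, but needs it for all three on Czapek yeast autolysate (CYA) agar. That makes CYA the better single medium there, despite its slightly shorter list of products. Whether our mould behaves alike needs checking. Grow both strains on both agars at 25 °C in darkness, and look for parental peaks that the mutant loses only on CYA. Count compounds absent from both strains as untested, and until then claim only that the unchanged peaks don't need LaeA on YES.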